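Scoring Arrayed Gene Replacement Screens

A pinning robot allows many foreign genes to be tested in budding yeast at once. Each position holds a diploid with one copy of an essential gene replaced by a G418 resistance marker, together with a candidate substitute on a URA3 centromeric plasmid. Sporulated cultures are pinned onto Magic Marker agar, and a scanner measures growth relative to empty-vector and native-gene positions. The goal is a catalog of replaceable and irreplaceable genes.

The scan is only a first pass, because automation leaves the underlying selection unchanged. Haploid selection can conceal something like one true rescue in three. Weak growth may blend into background, and even native genes can score negative.

Accept clear positives after confirming plasmid dependence. Take every other construct to tetrad dissection with both controls, budgeting for at least half the array. Grow the spores without selection for about a week. Dissect twenty tetrads initially, and extend until roughly fifteen wild-type spores contain plasmid.

Empty vector permits two survivors at most, so a third colony matters, whatever its size. It represents rescue when replicas grow on G418 and without uracil, but not on 5-FOA. Repeated rescue establishes complementation, which is partial if the colonies are consistently smaller than with the native gene. A negative requires adequate sampling without rescue. If either control misbehaves in tetrads, the gene is unresolved.

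The size of the loss is uncertain, and laboratories report differing experiences. Measure it on your platform by recording scanner and dissection calls separately.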